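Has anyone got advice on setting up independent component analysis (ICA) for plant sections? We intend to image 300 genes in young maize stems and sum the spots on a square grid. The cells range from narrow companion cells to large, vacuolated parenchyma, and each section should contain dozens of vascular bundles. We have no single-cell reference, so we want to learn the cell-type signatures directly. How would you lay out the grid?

Best answer: Since the signatures must come from the grid itself, think about how much evidence one square supplies. Methods of this kind recognise a group because its members are plentiful in the same samples and scarce in the same samples. If almost every entry is zero, the members may pass for independent signals.

In mouse brain with a few hundred genes, cell-sized bins give many components that describe only one gene, probably for that reason. Bins near 40 µm still recover scattered cell types with multiple markers. I would suspect the same trouble if you sized your squares to companion cells, especially as many would land on vacuole. A phloem signature could dissolve into unconnected genes.

The brain figure isn't established for maize, so treat 40 µm as a first guess. Build grids at 10, 20, 30, 40, 60 and 90 µm, omit squares with fewer than five transcripts, normalize, and fit about 100 components to each. Convert each component's loadings to z-scores and count genes with |z| ≥ 3. Plot how often that count is one, and how often it is three or less. Pick a width with a good margin above the jump in those curves, at which bundles remain distinct from the surrounding tissue.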